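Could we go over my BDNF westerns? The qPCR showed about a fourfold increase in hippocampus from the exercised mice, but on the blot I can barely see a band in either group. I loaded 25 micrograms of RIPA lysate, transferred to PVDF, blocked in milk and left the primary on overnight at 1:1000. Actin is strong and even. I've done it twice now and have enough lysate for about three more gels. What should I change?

I'd change the transfer first. Mature BDNF is scarce and only about 14 kDa, so it can pass through or wash off the membrane while actin looks perfect.

- Run a 15% or 4 to 20% gel and transfer to 0.2 µm PVDF in 20% methanol without SDS, at 100 V for 30 to 45 minutes, kept cold. Fixing the membrane in 0.5% glutaraldehyde for 10 minutes, then washing before blocking, can improve retention.
- The antibody is the next suspect. Use a knockout-validated clone such as 3C11, with high-sensitivity ECL.
- Your load may also be marginal, so increase it to 50 µg if that leaves enough for two gels.

Before spending more lysate, run 0.1, 1 and 10 ng of recombinant BDNF beside spare hippocampus, with a second membrane behind the first. Signal on the back membrane means you should shorten the transfer. Weak standards on both point to the antibody or detection. Good standards with blank tissue suggest low abundance or poor extraction, so sonicate or acid-extract any remaining tissue.

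If the pilot stays faint, use your lysate in a mature BDNF ELISA, checking RIPA compatibility with a spike recovery. Expect a much smaller change than fourfold, since BDNF protein usually rises less than its mRNA.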